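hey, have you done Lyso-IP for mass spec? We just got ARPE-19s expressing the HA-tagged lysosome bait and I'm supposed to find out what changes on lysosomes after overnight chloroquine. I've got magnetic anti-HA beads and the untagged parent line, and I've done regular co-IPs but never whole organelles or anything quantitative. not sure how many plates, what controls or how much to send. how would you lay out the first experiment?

I'd run label-free, with tagged and parental cells, each with and without chloroquine (try 25 µM, 16 hours). Use one near-confluent 15 cm plate per IP and four independent replicates, so 16 plates.

Scrape into cold KPBS, Dounce without detergent, and spin at 1,000 × g for two minutes. Save some input, bind the supernatant to 100 µL beads for five minutes, and wash three times. Elute in a detergent your facility accepts and send the whole eluate, aiming for a few micrograms.

First, though, pilot one plate per condition, blotting for LAMP2, cathepsin D, calreticulin and VDAC. Chloroquine-swollen lysosomes may break, so homogenize more gently if cathepsin leaks into the soluble fraction. Recovery may differ too, so compare your hits against several lysosomal membrane proteins.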